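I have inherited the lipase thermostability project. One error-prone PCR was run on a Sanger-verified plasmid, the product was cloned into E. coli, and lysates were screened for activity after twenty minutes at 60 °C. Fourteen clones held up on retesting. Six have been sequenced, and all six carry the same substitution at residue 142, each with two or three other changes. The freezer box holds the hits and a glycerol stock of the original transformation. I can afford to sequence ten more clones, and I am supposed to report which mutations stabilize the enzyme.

Most people would sequence the remaining hits, align them to the parent and put the commonest change first. But six out of six only impresses me if the change at 142 was uncommon before the screen, and I don't know that. A Sanger trace can hide a template variant below roughly 15–20%, and a bottleneck in amplification or cloning can spread that variant, or an early PCR error, through a library. Its descendants pick up different extra mutations and look independent. I don't know how often this happens, so I will check this library.

First, I will streak the original transformation on plates that select only for the plasmid and sequence four random colonies, regardless of activity. The other six slots go to hits.

Next, I will list every change and count identical hits once. A silent change that always travels with 142 would suggest a common ancestor.

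Anything found in both sets is probable background. A neutral change at starting frequency f appears in all k winners with probability f^k, so at f = 0.9, six out of six happens about half the time. My estimate of f must come from the random colonies.

If those four lack the change, it probably did not dominate, but it need not have been rare. The chance of seeing it in n clones is 1 − (1 − f)^n, only 59% for four clones at f = 0.2. I would sequence more before claiming enrichment.

Then I will rank the changes left after setting background aside, favoring different substitutions that cluster or have similar chemistry.

Finally, I will put each candidate, and 142, singly into a colony-purified, verified parent and compare heat survival with that parent in fresh cells. Candidates that fail alone get retested alongside 142, since background can still affect function.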